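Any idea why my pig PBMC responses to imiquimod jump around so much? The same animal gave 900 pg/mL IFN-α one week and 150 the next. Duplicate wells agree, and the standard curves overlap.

I'd first suspect variation in the pDCs, the rare cells making nearly all this IFN-α. Agreeing duplicates and curves point to something upstream of the ELISA.

- pDC numbers and responsiveness shift with stress, infection and blood handling. Standardise bleed time, processing delay and cell density, and count pDCs (CD4 high, CD172a low, CD3 and CD14 negative).
- Imiquimod dissolves poorly and can precipitate, changing the dose. Use fully dissolved, single-use aliquots and titrate around 1 to 10 µg/mL.

Next time, run CpG-A alongside, plus an aliquot from one frozen PBMC batch. If only imiquimod varies, blame the drug preparation and consider R848. If both stimuli vary only in fresh cells, it's the animal or handling. If the frozen reference swings with both, check the medium and serum lot.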